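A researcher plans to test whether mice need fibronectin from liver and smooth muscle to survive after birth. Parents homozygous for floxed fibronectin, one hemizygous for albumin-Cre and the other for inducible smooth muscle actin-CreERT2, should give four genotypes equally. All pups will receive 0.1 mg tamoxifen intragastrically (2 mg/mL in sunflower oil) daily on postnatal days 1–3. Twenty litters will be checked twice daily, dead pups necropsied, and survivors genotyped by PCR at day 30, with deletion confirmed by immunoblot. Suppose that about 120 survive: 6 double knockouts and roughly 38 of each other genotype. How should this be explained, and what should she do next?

With about 38 survivors in each other group, I would expect about 38 double knockouts, so roughly 32, or 85%, are missing. That is far beyond chance.

Could tamoxifen have killed them? Dosing neonates can cause deaths, but every pup receives the same treatment, so these would fall across all genotypes. Toxicity from activated CreERT2 should also deplete the smooth-muscle-only group, which matches the Cre-negative group. The drug would have to kill double knockouts almost exclusively, which would itself be a consequence of their genotype. A routine 0.1 mg dose is an unlikely main explanation.

I also wonder when they died, since genotyping at day 30 cannot tell me. Loss before birth would require substantial tamoxifen-independent deletion, because liver deletion alone is tolerated. That is unlikely, and the litter records should show whether about 30 extra pups died after dosing.

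I read this as a postnatal need for fibronectin from at least one of the two sources, with plasma and smooth muscle fibronectin each compensating for loss of the other. Next she should genotype the dead pups and collect double knockouts just before the usual age of death, examining the aorta and gut for matrix defects or bleeding. She should also check the six survivors' immunoblots for residual fibronectin, since incomplete deletion may explain their escape.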